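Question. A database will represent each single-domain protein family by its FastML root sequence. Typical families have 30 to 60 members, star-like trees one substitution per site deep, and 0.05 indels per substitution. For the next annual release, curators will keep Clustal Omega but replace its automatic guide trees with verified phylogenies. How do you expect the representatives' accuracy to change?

Model answer. The curators are upgrading an input to a heuristic, then retaining only a small part of the result. An upgrade's overall benefit says little about that part, since losses there can be outweighed elsewhere.

The direction cannot be deduced, but is known from simulation. In families like these, correct guide trees raise Clustal Omega's accuracy at most nodes and lower it near the root. The explanation remains unknown. The representatives should therefore become less accurate, even while a benchmark averaged over nodes suggests progress.

If Clustal Omega must remain, the curators should keep its automatic guides. Better, they should adopt MAFFT L-INS-i (`--localpair --maxiterate 1000`), which outperforms even phylogeny-aware aligners at this depth, and cross-check against PRANK, where a verified guide does help. They should use the verified phylogenies in FastML on both untrimmed alignments, and annotate conflicting root positions as uncertain.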